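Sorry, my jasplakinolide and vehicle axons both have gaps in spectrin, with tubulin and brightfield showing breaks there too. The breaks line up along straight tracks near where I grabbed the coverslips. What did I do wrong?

You most likely scratched the axons with the forceps. Straight tracks near your grip, with spectrin, tubulin and brightfield all interrupted in both groups, point to physical damage. It's easily done, since axons are fragile even after fixation.

For the next run:

1. Grip only the outer millimeter with fine, well-aligned forceps, at the same spot each time. Plate centrally so that this rim is expendable.
2. Leave buffer in the well and raise the edge with a bent needle before gripping. Chasing a stuck coverslip is how the tips skid across it.
3. Fix, wash and stain in the original well if you can spare the antibody, so you lift only once. Pipette slowly against the wall and keep the aspirator off the glass.
4. If you stain on drops on Parafilm, add buffer at the edge to float the coverslip before lifting it. Keep track of which side has the cells.
5. Lower it onto the mountant at an angle, without pressing or sliding, and let it set or seal it before imaging.

To confirm, photograph a spare coverslip in brightfield before lifting it and again after mounting. New tracks implicate the transfer. If they were already there, look for a pipette tip touching the glass during feeding or washing. Should lifting remain troublesome, glass-bottom dishes or chambers with #1.5 glass avoid it altogether.

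Your current samples are probably still usable. Image continuous axons well away from the tracks, choosing them by tubulin or brightfield and applying the same exclusion rule to both groups, ideally blind. Damage after fixation should be local, but if you moved the coverslips while the cells were alive, exclude the whole length of any cut axon, since it can degenerate beyond the injury. Repeat the experiment only if too few intact axons remain, and don't count these gaps as evidence for or against a jasplakinolide effect.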